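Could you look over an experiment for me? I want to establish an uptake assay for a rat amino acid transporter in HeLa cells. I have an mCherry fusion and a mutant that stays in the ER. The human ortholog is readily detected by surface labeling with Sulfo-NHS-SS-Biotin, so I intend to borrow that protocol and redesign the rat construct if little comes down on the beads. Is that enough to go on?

Add a microscopy comparison before you redesign anything. The reagent needs reachable extracellular amines, and success with an ortholog doesn't guarantee them. With a Fyn lipidation tag, human TMC1 biotinylates well in PIEZO1-knockout HEK293T cells, yet mouse TMC1 labels poorly despite being at the surface. Inaccessible lysines are only a suspected cause, and I can't say whether your transporter shares the problem.

Look for exposed extracellular lysines in the rat structure prediction, and test labeling on any rat version already known to reach the surface. Then biotinylate your fusion and the ER mutant in parallel. Take confocal images of both with EGFP-CAAX, and measure the fraction of marker signal that overlaps mCherry, which is the Manders coefficient.

Stay with your protocol if the pulldown clearly beats the mutant's. Consider redesigning if the two look alike in both assays. If only the images differ, hold on to the construct and confirm by blotting isolated plasma membranes, looking for an increase over the mutant.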